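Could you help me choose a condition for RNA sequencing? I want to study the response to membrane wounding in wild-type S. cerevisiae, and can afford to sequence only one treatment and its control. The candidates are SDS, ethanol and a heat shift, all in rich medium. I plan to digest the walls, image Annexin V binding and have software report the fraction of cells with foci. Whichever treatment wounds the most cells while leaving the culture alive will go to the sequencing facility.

Add a Calcofluor white channel, and have the software reject foci on chitin rings before you rank anything. Those rings are bud scars, which show Annexin V signal in digested yeast without any added stress. Counting them could make a treatment that wounds few cells look worth sequencing.

1. Grow each treatment alongside a mock. For SDS, use 0.02% in YPD for three hours.

2. Remove the walls with 50 µg/ml Zymolyase 100T in buffered 1.2 M sorbitol, allowing 90 minutes at room temperature.

3. Wash with the sorbitol buffer. Give the cells 20 minutes with fluorescent Annexin V in calcium-containing binding buffer, then stain with Calcofluor.

4. Examine the mocks. Most foci should be on rings, and you should measure their frequency, since this background is known only from images. If staining is widespread, suspect digestion damage or death. If it is absent, confirm that SDS-treated cells stain.

5. Discard ring foci only, and check the software's calls by eye. Foci induced by SDS coincide with chitin spots, so a mask covering all chitin would delete the damage.

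6. Calculate 100 × cells with a focus outside rings ÷ cells examined, and compare each treatment with its mock. These patterns are established for SDS, so see for yourself whether ethanol and heat add such foci.

7. Test dye entry for each candidate under four conditions: nothing added, stress only, 20 mM EGTA only, and both. Use 2 ng/ml DAPI in YPD for 15 minutes. Expect roughly a tenth of cells to stain with SDS and three quarters with SDS plus EGTA. The chelator may hinder resealing or may intensify the damage, so neither number is an exact wounding rate. Don't drop a candidate for low uptake alone.

Sequence the survivable treatment that most clearly raises signal outside scars above its own mock.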